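A retinal physiologist would naturally assume that a square of tissue records as well as a disc. In chick retina, however, corners tend to start waves of depolarisation, probably through small injuries, that suppress light responses across the piece.

Likewise, bacteria that deliver reporter genes to cotton also activate wound genes. Strains that give more signal, for reasons unknown, provoke more of this activity. In each case, a reaction to preparation can masquerade as normal physiology.

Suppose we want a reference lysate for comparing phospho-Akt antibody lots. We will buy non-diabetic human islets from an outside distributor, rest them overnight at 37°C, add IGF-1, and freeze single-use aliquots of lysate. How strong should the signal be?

This asks freshly handled tissue for a full response, which stress often diminishes. Isolation and transport are our cutting or infection, so the lysate may be faint and good lots may be discarded.

Shipped human islets can resist insulin and IGF-1, partly through mTOR/S6K1 feedback, possibly provoked by handling. We cannot undo their preparation, but damping mTOR can restore signalling. Because results vary between labs, check before making a batch.

1. Assign 150 islets each to vehicle, 100 ng/mL IGF-1, MSDC-0160, and both agents.
2. Test MSDC-0160, which lowers mTOR activity, at 10, 20 and 50 µM for 90 minutes.
3. Blot Thr308, Ser473 and total Akt with trusted antibodies.
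4. Use IGF-1 alone if it works reproducibly, and otherwise the lowest combination dose that raises both sites.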